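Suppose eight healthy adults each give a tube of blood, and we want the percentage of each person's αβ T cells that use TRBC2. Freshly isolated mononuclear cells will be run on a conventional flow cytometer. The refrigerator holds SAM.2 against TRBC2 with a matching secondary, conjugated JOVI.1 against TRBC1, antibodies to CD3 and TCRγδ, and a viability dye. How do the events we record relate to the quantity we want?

Let p be the true TRBC2 fraction. Ignoring rare cells with both chains or neither, the TRBC1 fraction is 1 − p. A cell scores positive only if its signal clears background. If a share s of TRBC2 cells does so, and TRBC1 is fully detected, we observe:

- The TRBC2+ fraction is sp.
- The TRBC1+ fraction is 1 − p.
- The double-negative fraction is (1 − s)p.

Direct counting is therefore right only when s is near 1. But s depends on clone and donor. With indirect SAM.2 staining it can fall to around two thirds, while JX1.1 can approach 1. A fluorescence-minus-one control measures background and cannot supply s.

Normalizing to single positives gives sp/(sp + 1 − p), which is still below p. For illustration, p = 0.60 and s = 0.70 give 42% directly and 51% after normalization. The missing 18% of αβ cells appear as double negatives, so staining both chains exposes the error. The procedure follows from this.

1. Stain for both chains, CD3, TCRγδ and viability together. Verify that JOVI.1 is not dimmed by the mixture and that the secondary detects only anti-TRBC2.
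2. Select live, single CD3+TCRγδ− lymphocytes.
3. Test several donors, because a clone's performance elsewhere may not hold at your bench. Look for two distinct clusters, about 1–2% double positives and at most about 3% double negatives. TRBC2+ and TRBC1-negative percentages should differ by only a few points.
4. If the stain passes, report 100 × TRBC2+ cells / all αβ cells. If it fails, change reagent and retest.

The equations also offer a fallback, since the TRBC1-negative fraction equals p whatever s is. Use it only for healthy, resting cells with two clean TRBC1 peaks, split at the valley, and label it inferred. It omits double positives and is inflated by stray γδ cells or missed TRBC1+ cells. In patients its premises can fail: tumors may carry neither chain, and TRBC1 alone can give spurious dim subsets even without malignancy.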